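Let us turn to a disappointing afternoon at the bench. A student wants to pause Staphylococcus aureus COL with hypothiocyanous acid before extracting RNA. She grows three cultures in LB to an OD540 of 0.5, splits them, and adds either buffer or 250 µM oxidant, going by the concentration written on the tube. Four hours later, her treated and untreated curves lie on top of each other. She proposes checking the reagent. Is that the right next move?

Yes, it is. We would hesitate if she had used supplemented RPMI, where COL can grow through 250 µM of perfectly good oxidant, despite that medium's low thiol content. But her cells are in LB, where they are more sensitive, and this dose should cost them about two hours. The medium therefore gives her no reason to expect failure, and ordinary troubleshooting applies. She should make a fresh batch, filter out the lactoperoxidase, measure the concentration by bleaching of 2-nitro-5-thiobenzoate, and repeat the exposure in the same broth.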